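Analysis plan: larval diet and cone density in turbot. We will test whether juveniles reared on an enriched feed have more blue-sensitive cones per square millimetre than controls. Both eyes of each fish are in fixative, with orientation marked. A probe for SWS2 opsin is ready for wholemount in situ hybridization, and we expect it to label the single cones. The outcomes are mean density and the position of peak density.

Densities will come from unhybridized retinas, because hybridization can lower counts and shift peaks, apparently by removing photoreceptors. One eye per fish will be hybridized to establish, in intact patches across all regions and under both diets, whether SWS2 labels virtually all single cones and no others. If so, we will count single cones by shape in the other eye at about 200 systematic random sites, divide by frame area, and smooth to locate peaks. No general correction factor is established, so we will report regional ratios of labelled to morphological density. If only a subset labels, direct label counts will be reported as probable underestimates.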